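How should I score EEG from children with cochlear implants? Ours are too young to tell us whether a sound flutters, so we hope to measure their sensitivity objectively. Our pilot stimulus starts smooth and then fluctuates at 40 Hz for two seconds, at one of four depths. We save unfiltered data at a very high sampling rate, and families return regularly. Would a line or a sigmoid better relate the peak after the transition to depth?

Neither is likely to help. Even in implanted adults, that peak appears in only a minority once modulation is below full depth, although most still phase-lock at half depth. A curve through one real point and three noise values makes a listener look insensitive.

Measure that phase-locking, the auditory steady-state response, in the trials you already have. Use the mastoid opposite the stimulated implant, referenced to Cz, and interpolate over the pulses before filtering. From roughly 200 modulated segments per depth, drop the 5% with the largest peak-to-peak values, then test the complex 40-Hz coefficients against zero with Hotelling's T².

Trust no p-value until you have checked the delay, because the implant itself can pass this test. At each child's next appointment, present full modulation at 34, 37, 40 and 43 Hz. Unwrapped phase lag grows by about 11–18 degrees per hertz for adult neural responses, equivalent to 30–50 ms, but stays flat for artifact.

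This approach is unvalidated in children, whose 40-Hz responses are often weaker. Confirm full-depth responses first, and never treat absence as proof of failed encoding.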